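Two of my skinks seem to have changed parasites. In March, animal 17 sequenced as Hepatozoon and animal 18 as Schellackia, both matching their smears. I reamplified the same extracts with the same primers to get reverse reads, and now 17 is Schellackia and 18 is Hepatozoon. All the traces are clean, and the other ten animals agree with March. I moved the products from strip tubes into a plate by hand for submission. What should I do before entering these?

Most likely 17 and 18 were swapped during the transfer to the plate. A clean reciprocal change in neighbouring samples is typical of that, and March has the smears behind it. Hold the two new reads out of the dataset while you check.

1. Compare the plate map, submission sheet and trace file names, since a labelling error would look the same.
2. Align each new read, reverse complemented, against both March sequences. Exact matches to the opposite animal across the overlap support a swap.
3. Reamplify both extracts with a water blank, in individually labelled tubes, and sequence in both directions. This is the quickest way to get reads you can enter confidently. Sending any leftover strip tube product as well would show whether the swap happened at transfer or during PCR setup.
4. If the repeat matches March, enter it and record why the swapped reads were excluded. If it is still reversed, the extract tubes were probably mislabelled after March, so re-extract from the original blood.

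You can enter the other ten now, and keep the March identifications for 17 and 18 with reverse reads marked as pending. Avoid simply exchanging the file names, as that would assume the result you are checking. For the next plate, mark one end of each strip and transfer with a multichannel pipette.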